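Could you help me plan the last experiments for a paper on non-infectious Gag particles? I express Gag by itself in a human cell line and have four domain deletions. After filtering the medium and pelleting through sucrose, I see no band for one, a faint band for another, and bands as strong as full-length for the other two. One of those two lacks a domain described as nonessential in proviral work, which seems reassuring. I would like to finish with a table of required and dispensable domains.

What stands out is that both of your dispensable calls rest entirely on sedimentation. Gag can give a pellet band strong enough for Coomassie while forming no recognizable particles, most likely because aggregates leave on bits of membrane. The proviral result may not carry over to Gag expressed alone. Your two healthiest-looking mutants therefore need electron microscopy most.

1. Transfect all four beside full-length Gag and empty vector in your own cell line, in independent repeats.

2. Quantify lysates and pellets by the same method. Report 100 × (mutant pellet/lysate) / (full-length pellet/lysate) as release of pelletable Gag.

3. Fix the producer cells when you collect the medium, at about 48 hours, and have them thin-sectioned. Search the plasma membrane, the cytoplasm and the extracellular space. Confirm first that full-length Gag gives dense spherical shells near 100 nm in diameter.

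4. Read each band with its images. For the strong pair, spherical buds and free particles support assembly, whereas broad, dense patches alone suggest that it has failed. For the faint mutant, tethered particles point to scission and intracellular ones to targeting. For the blank mutant, good expression without any structures points to early assembly failure.

5. Wherever the two readouts conflict, image the pellet, because rare or misshapen particles can escape sectioning. Don't substitute protease protection or a myristoylation mutant, since vesicles loaded with Gag could behave like particles in both tests.

In your table, enter "dispensable" only where you have seen particles. Enter "needed for recognizable particles under these conditions" where you find only aberrant structures, remembering that a deletion can misfold the protein without removing an assembly contact. Any released mutant you cannot image stays "pelletable, particle formation undetermined."

The evidence for this false positive is qualitative and limited to one deletion in one cell line, so I can't give you the odds for your constructs.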